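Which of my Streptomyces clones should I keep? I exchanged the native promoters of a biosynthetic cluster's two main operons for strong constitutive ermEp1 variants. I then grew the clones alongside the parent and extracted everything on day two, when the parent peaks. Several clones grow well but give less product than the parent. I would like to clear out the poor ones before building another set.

Keep them until you have time courses. Even nominally constitutive promoters can delay production by roughly half a day and prolong it by days, so the parent's best harvest may underrate your clones. Evidence for this delay is narrow, so check your own system.

Measure product and dry biomass in triplicate parent and clone cultures every 12 h for at least 96 h, adding points between 12 and 30 h. Continue until production plateaus, then compare each strain at its own best harvest. Choose by product, since two strong promoters can yield less than a better-balanced pair.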